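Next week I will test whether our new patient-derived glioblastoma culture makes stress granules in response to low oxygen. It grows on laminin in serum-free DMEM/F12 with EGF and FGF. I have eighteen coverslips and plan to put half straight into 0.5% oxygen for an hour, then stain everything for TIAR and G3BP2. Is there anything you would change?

Switch the cells to serum-free, pyruvate-free, high-glucose DMEM with glutamine about an hour before hypoxia, rinsing first and treating normoxic controls alike. The roughly 0.5 mM sodium pyruvate in DMEM/F12 can prevent granules and give you a false negative. With it gone, your one-hour exposure may produce them in most cells, provided you fix immediately. Few lines have been examined, so prepare extra coverslips in growth medium and in the new medium plus 1 mM pyruvate, at both oxygen levels, to learn how sensitive your culture is.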